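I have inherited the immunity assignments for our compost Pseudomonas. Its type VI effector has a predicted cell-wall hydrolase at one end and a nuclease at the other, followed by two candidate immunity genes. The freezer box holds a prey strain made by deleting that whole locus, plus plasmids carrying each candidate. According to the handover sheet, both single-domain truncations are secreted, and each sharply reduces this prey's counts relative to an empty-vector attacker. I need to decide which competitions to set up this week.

Self-competition is the standard route, and its weakness is that kin sometimes resist a working domain even after losing immunity, concealing a whole pair. That would send me to a susceptible second species and an attacker cleared of its other effectors. Here, though, each truncation already kills the deletion strain, so I have killing to rescue for both domains. I will stay with kin, give them empty vector, either candidate or both, and compare log counts after exposure to each truncation. Whichever gene alone restores survival is that domain's partner.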